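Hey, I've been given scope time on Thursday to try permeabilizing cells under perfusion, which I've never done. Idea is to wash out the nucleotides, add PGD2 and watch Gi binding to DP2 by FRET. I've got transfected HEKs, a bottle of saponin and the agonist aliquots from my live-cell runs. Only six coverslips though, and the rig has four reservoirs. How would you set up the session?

I'd fill the reservoirs with internal buffer, saponin, PGD2 and GTP, all in that same buffer. A reasonable recipe is 100 mM potassium aspartate, 30 mM KCl, 10 mM NaCl, 2 mM MgCl2, 5 mM EGTA and 10 mM HEPES, pH 7.3. Check your aliquots: concentrated solvent stocks are fine, but working dilutions in extracellular buffer would bring calcium with them. They may also be too weak, since DP2 can lose affinity on permeabilization and need around 30 times more agonist. Dilute PGD2 freshly, since it degrades in water.

Use polylysine-coated coverslips if you can, and spend the first on permeabilization. Try 0.005% saponin for one to two minutes, increasing toward 0.05% if needed, and confirm with trypan blue or propidium iodide entry.

On the second, permeabilize, wash for five minutes, record a baseline, then apply 10 µM PGD2 to a plateau. The affinity loss may not occur in every setup, so check the dose by pausing flow and pipetting in 30 µM. If FRET climbs further, use that for the repeats. Wash for a few minutes and finish with 100 µM GTP. Expect FRET to rise, linger during washout and fall quickly with GTP. GTPγS at 10 µM also works, but ends that coverslip's run.

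Use three more for repeats and keep one spare. Flush the shared tubing thoroughly between runs, since traces of nucleotide suppress the complex. If PGD2 does nothing, apply GTP anyway: a drop suggests complexes had already formed, so more agonist may not help. Otherwise, wash longer and check expression of both partners.

Rehearse the saponin step on untransfected HEKs before Thursday and you'll save a coverslip.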